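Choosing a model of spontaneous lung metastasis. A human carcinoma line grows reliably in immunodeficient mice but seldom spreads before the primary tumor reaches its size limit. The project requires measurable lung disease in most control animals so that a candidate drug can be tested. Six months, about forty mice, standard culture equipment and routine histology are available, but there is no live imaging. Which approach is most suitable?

Resecting the primary is the best approach, because it gives disseminated cells time to grow. Implant one to two million cells in NSG mice, orthotopically if resectable, remove tumors at 300 to 500 cubic mm, and examine lungs six to eight weeks later.

Pilot eight mice, reserving about fifteen per arm. Score step sections blind, ideally with human-specific mitochondrial staining. Dose after surgery to test metastatic outgrowth, or beforehand to include dissemination.

Proceed if most pilot lungs are positive. Otherwise, switch to a reliably metastatic line, such as MDA-MB-231 in the NSG mammary fat pad, if the tumor type suits. Reimplanting cells cultured from lung deposits can enrich for spread, but repeated rounds would probably exceed six months. Tail vein injection is quicker but tests only colonization.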